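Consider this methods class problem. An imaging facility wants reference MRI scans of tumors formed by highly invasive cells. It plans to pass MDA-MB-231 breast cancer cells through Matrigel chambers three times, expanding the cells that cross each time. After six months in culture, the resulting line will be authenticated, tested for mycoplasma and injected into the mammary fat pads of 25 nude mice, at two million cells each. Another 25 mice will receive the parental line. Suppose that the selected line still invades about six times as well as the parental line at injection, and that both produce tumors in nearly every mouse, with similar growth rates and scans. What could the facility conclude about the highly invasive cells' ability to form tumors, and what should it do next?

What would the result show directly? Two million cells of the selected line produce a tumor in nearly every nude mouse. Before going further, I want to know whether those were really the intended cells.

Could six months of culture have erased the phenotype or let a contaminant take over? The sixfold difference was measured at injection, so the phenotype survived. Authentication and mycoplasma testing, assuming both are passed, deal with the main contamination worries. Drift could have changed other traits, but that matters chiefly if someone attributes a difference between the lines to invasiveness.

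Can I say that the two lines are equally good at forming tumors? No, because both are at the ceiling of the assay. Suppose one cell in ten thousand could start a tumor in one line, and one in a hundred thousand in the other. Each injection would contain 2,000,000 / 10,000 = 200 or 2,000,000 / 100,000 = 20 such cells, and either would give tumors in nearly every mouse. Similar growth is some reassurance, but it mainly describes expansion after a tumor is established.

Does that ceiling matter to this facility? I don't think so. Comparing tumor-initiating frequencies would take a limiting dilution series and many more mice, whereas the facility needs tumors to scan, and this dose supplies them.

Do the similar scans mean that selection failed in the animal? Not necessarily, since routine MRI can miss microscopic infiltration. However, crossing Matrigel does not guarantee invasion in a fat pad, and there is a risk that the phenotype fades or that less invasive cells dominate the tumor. Do the checks exclude such a takeover? No. The line was never cloned, its invasion score averages over all its cells, and routine authentication does not distinguish subpopulations of one line. Parental-like survivors could have built the tumors, which would also explain why growth and scans match the parent's. I cannot tell how likely that is, but it would defeat the facility's purpose.

What would separate the explanations? I need evidence of ancestry. I would profile ploidy and copy number in the parental and selected lines to find an inherited feature of the invasive subpopulation, then measure its frequency in the injected batch and in unfixed tissue from every tumor, excluding mouse stroma. Failing a natural marker, I would inject freshly isolated clones whose high invasion had been verified.

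So what do I conclude? I am confident that the selected line, taken as a whole, forms tumors at this dose, but the ability of its highly invasive cells remains unestablished. The facility should trace composition first and assign each scan to the population actually recovered from that tumor.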